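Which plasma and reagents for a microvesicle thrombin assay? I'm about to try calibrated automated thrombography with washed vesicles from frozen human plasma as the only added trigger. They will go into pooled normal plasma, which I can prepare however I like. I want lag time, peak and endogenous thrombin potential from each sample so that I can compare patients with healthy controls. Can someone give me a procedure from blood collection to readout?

**Best answer:** The key step is to block tissue factor pathway inhibitor (TFPI) in a pool that contains no corn trypsin inhibitor (CTI).

Just leaving out CTI is tempting, but the pool's TFPI still damps weak triggers. Most healthy-donor curves won't come back to baseline in 90 minutes, so you get no thrombin potential and an overestimated peak. Lags past about 20 minutes also repeat badly, and throwing out weak samples biases your comparison. Blockade shortens the lags and gives complete curves with close duplicates, but it leaves curves unfinished if CTI is present.

1. Collect the pool without CTI, in tubes that cause little contact activation. Monovette 0.106 M citrate tubes are one workable option.
2. Have your washed vesicles ready at tenfold their concentration in the source plasma.
3. Incubate the pooled plasma, not the vesicles, with inhibitory anti-human TFPI antibody. One against the C-terminus works at 100 µg/mL for 15 minutes at 37°C.
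4. Mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Don't add phospholipid, because it shrinks or wipes out differences between groups.
5. Set up calibrator wells with identically treated plasma.
6. Include a vesicle-free blank in treated plasma next to your weakest sample.
7. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes.
8. Check that the blank is flat and the weak sample's curve finishes.

The method works with vesicles from healthy donors and pancreatic cancer patients, but its performance with other sources, pools or antibodies isn't established, so do step 8 before committing your samples. Passing shows that the signal needs vesicles, though they might be amplifying background contact activation instead of starting the reaction. Once it passes, run every sample under these conditions and report the results as vesicle-dependent thrombin generation in TFPI-blocked plasma.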